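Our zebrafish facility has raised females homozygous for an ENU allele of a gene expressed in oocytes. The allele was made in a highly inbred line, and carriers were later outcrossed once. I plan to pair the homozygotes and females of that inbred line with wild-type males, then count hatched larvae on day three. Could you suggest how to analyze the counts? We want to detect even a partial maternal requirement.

Normally one compares the two hatch proportions, but inbred mothers may produce many early failures themselves, disguising a different mutant defect. Add heterozygous sisters, which show healthy hatching but alone could exaggerate the effect. Using one paternal stock, stage timed clutches from all three groups through cleavage. Locate any parental arrest, such as failure to divide at all, and compare stages before and after excluding it from every group. Trust an effect if the controls then agree and the mutant differs from both. If the two defects coincide in stage, use further outcrossing or rescue.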